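Detergent clearing is supposed to tell imagers what lipids contribute to brain MRI: remove them from fixed tissue and see how much contrast goes. Almost all does. Yet clearing also swells the sample and can strip iron, so that subtraction probably flatters the lipids. What I take from this reading is that a removal measures everything it disturbs.

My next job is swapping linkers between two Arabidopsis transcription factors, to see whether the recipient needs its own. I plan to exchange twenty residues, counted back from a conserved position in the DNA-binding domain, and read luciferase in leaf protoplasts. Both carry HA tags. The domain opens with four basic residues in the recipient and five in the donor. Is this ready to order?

My boundary sits against something with its own job, and if I disturb both parts I'll get one number for two effects. The linker is my lipid, and a lengthened basic cluster would be my swelling, since counting carries over the donor's first basic residue. I could overrate the linker. That's only a suspicion in plants, but one imported arginine apparently silences an otherwise partly active Oct4 chimera.

Unlike the imagers, I can design the side effect out. I'll align the clusters end to end, with a gap inside the shorter, stop the donor piece before its cluster, and keep the recipient's whole, letting the length change. I'll run the original design alongside it and wild type at matched expression, and blame the linker only for the loss common to both chimeras.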